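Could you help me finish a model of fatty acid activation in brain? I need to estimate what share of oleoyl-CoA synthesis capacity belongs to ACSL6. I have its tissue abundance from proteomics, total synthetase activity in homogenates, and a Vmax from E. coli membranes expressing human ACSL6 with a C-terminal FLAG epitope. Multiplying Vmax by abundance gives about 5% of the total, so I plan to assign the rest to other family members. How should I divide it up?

Dividing it up now could cast a major contributor as a minor one. Your 5% scales directly with a Vmax from C-terminally tagged ACSL6, and a tag there can depress turnover around tenfold compared with one at the other end. The enzyme still works, so nothing looks amiss. Secure that input first.

1. Rebuild full-length ACSL6 in two forms, one N-terminally His-tagged and one untagged, with nothing following the final native residue.
2. Grow these, your FLAG construct and an empty-vector control individually.
3. Measure enzyme with a single ACSL6 antibody, adding monomer and dimer signals together.
4. Repeat the oleate series, consuming under 20% of the substrate. Subtract the vector background, divide by enzyme amount, and fit Vmax and Km.
5. Recalculate the share as Vmax × tissue abundance / total tissue activity, under matched, saturating conditions. Use the untagged Vmax if the new forms differ.

Don't simply change 5% to 50%. Experience varies between labs, and FLAG may carry a different penalty, which this comparison will check. Look up the tag positions behind any constants you borrow for the other family members, too.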